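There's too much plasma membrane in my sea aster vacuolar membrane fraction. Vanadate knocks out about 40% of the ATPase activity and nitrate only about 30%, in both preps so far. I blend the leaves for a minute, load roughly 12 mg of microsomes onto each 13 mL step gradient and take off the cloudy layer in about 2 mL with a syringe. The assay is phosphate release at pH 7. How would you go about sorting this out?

My best bet is an overloaded gradient combined with too generous a cut. Check the assay first, though, because vanadate also inhibits acid phosphatases, so 40% inhibition may overstate your plasma membrane.

1. Reassay an existing prep with 1 mM molybdate to suppress phosphatase and 1 mM azide to block mitochondrial ATPase. Use pH 7.5 to 8 with 50 mM KCl for V-ATPase, testing 50 mM nitrate or, better, 100 nM bafilomycin. Test 0.1 mM vanadate separately at pH 6.5. Include about 0.02% Brij 58 to expose latent activity. If molybdate removes most of the vanadate-sensitive activity, your fraction is cleaner than you thought.
2. Run 3, 6 and 12 mg of the same microsomes side by side, resuspended thoroughly with a glass homogenizer. A crowded interface traps vesicles that should pass through. Allow two hours at 100,000 g, and if the lighter loads are cleaner, spread future preps over more tubes.
3. Take only 0.5 to 1 mL from the upper side of the band, lighting the tube against a dark background. Assay the next millilitre separately to see whether your wider cut was bringing in the contamination.
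4. Check the step beneath the band. Tonoplast generally collects on about 22 to 25% w/w sucrose, whereas steps above 30% increasingly retain plasma membrane. In a succulent halophyte, though, much of the tonoplast can be dense enough to sink through the lighter step. That may not apply to sea aster, so assay the deeper layers and pellet for V-ATPase before lightening yours. Marker blots across one continuous 10 to 45% gradient will locate the tonoplast peak. Set steps just lighter and just denser than it, and collect between them.
5. Blend in three or four 10-second bursts in ice-cold buffer with fresh DTT and protease inhibitors. V-ATPase is easily inactivated, which inflates the vanadate-sensitive share. Avoid holding membranes on ice with nitrate and MgATP, which dissociates the enzyme.

Judge progress by specific activities and blots for V-PPase and plasma membrane H+-ATPase. A reasonable target is over 60% nitrate inhibition and under 10 to 15% with vanadate. If the membranes still overlap, remove plasma membrane by dextran/PEG partitioning and run the washed lower-phase membranes on your gradient.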